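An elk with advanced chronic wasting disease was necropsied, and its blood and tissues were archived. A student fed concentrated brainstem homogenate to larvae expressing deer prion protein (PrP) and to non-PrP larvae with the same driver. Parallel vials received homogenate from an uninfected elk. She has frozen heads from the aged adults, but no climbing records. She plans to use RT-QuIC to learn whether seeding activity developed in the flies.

Start from what produces the signal. Seeds in a head convert recombinant PrP into fibrils, which make a dye fluoresce, so detection requires enough suitable seeds. After blood feeding, or with extremely dilute brain, flies can sicken without meeting that condition, and climbing and survival must decide. These larvae ate concentrated brain, which does produce detectable seeding. Her plan therefore stands.

She should run replicate wells with her usual threshold. Uninfected homogenate accounts for spontaneous reactions, and non-PrP flies account for leftover inoculum. Signal confined to exposed PrP flies thus indicates newly formed seeds.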